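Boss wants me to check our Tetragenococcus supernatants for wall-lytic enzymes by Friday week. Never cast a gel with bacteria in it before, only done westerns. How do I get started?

Run a zymogram, which is your usual SDS-PAGE with killed bacteria in the resolving gel. You wash out the SDS, the enzymes refold, and clear bands appear where they digest the walls. Start cultures today, since Tetragenococcus can take three to five days, and order dried Micrococcus luteus (lysodeikticus) cells as an easy substrate. Grow extra Tetragenococcus for a second gel, because some enzymes prefer their own walls. Wash those cells in water and autoclave them.

Collect supernatants in late exponential and stationary phase, filter, and concentrate 20 to 50 times in a 10 kDa spin concentrator. Exchange into 20 mM Tris, pH 7.5, because the salty medium will distort your lanes. Treat uninoculated medium identically as a blank.

Cast a 12% resolving gel containing 0.2% (w/v) dried cells, or about 1 to 2% wet pellet, dispersing clumps before adding APS and TEMED. It should look evenly cloudy. Use a normal stacker. Heat samples in Laemmli buffer for two minutes at 95°C and load 15 to 20 µL, alongside a prestained ladder and a few micrograms of unreduced lysozyme on the Micrococcus gel. Run a plain duplicate for Coomassie.

Wash twice in water for 15 minutes each, then rock overnight at 30°C in 25 mM Tris, pH 7.5, with 1% Triton X-100 and 10 mM magnesium chloride. Photograph against black, stain for an hour with 0.1% methylene blue in 0.01% KOH, and destain in water. Abundant proteins can mimic clearing, so trust bands that develop with incubation and are absent from a duplicate kept in SDS.

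If only lysozyme works, try 48 hours, pH 6 buffer, 0.5 to 1 M NaCl or unheated samples. Also run an SDS extract of the cells, since autolysins often stay wall-bound. For enzymes that won't refold, spot native concentrate onto agar containing killed cells and look for halos. Do a lysozyme practice run while the cultures grow, leaving next week for samples and a repeat.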